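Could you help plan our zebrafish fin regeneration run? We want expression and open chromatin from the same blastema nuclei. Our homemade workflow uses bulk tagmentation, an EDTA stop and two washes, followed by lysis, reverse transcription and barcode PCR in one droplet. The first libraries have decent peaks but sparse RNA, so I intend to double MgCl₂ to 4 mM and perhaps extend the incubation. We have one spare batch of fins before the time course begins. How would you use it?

Spend that batch establishing 4 mM magnesium with protection for the chromatin library. Either change you propose can gain transcripts while lowering your fraction of ATAC reads in peaks, or FRiP. Washed nuclei probably still carry Tn5, which magnesium reactivates, and free adapters that can prime stray products.

1. Obtain a DNA duplex that none of your primers can amplify, to occupy Tn5, and an adapter-complementary oligonucleotide blocked at its 3′ end. Put them in the master mix to give 1 µM decoy and 0.5 µM blocker in the droplet. This matters most.
2. For the remaining ingredients, use final concentrations of 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM additional dCTP and 1 µM template-switching oligonucleotide. Add your enzymes, primers and RNase inhibitor. Different nucleotide levels would require retitrating magnesium.
3. Divide the spare nuclei into five. Run plain 2 mM and plain 4 mM controls beside 4 mM with decoy, with blocker and with both.
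4. Begin with 90 minutes at 42°C, and complete gap filling before anything is denatured.
5. Downsample to equal depth. Proceed if the supplemented mix keeps the UMIs per nucleus of plain 4 mM while approaching the FRiP of 2 mM. One additive may do as well as two.
6. Use the constant sequence following each barcode to tally and remove reads from the wrong modality. Around half a percent is a reasonable goal, with fewer than 0.1% of ATAC fragments crossing splice junctions. Passing these checks does not rule out genomic background.

Direct evidence for the rescue is limited to mouse fibroblasts, so your fin controls matter. If your Tn5 load or primers differ, adjust the additive doses, and make sure the blocker is not reducing barcoding.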